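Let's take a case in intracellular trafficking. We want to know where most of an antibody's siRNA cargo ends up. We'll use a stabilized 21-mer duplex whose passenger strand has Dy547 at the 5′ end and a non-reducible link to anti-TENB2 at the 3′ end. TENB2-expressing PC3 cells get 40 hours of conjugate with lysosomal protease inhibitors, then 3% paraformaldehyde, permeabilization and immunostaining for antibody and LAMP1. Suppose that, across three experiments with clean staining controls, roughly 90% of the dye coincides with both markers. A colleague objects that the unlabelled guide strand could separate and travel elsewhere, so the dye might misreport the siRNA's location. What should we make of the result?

The dye reports the passenger strand, which is covalently tied to the antibody, and the guide is held to that strand by about nineteen base pairs. A stabilized duplex of this length typically melts far above 37 °C, and the mild acidity of endosomes and lysosomes is not enough to pull it apart. The cell's usual way of separating the strands is loading into Argonaute, which happens in the cytosol, after the RNA has escaped its vesicle.

For our colleague's objection to change the answer, most of the guide would have to leave its partner and then cross a membrane while the passenger stayed behind. We have no plausible route for that. Even a freed guide is a polyanion of roughly 7 kDa and would remain trapped in the same compartment. Some guide can reach the cytosol and work there unseen, but endosomal escape is typically of the order of a percent or less, far too little to alter a statement about the bulk. The overlap with antibody staining also fits cargo that has travelled with its carrier, while the protease inhibitors help preserve the antibody so that we can see it.

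We can therefore take the result as it stands. After 40 hours under these conditions, most of the cell-associated siRNA, roughly 90% by the dye signal, lies with the antibody in LAMP1-positive late endosomes and lysosomes.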